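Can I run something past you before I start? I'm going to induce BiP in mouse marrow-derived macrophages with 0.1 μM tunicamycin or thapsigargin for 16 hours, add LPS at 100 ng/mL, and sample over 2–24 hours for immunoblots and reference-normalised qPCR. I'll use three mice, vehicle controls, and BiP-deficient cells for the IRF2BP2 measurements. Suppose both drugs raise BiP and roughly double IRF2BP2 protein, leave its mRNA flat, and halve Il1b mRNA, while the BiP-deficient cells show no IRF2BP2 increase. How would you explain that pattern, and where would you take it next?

A doubling of IRF2BP2 protein with flat mRNA points to control after transcription, through either slower degradation or increased translation. Tunicamycin blocks N-glycosylation and thapsigargin depletes ER calcium, so their agreement implicates the shared ER stress response, and the loss of the increase in deficient cells implicates BiP within it.

Cell death deserves consideration, because the last samples are taken 40 hours after drug addition. Some loss is plausible by then, especially with thapsigargin, although the tunicamycin dose is low, at roughly 0.08 μg/mL. To explain the pattern, however, death would have to double one protein relative to its loading control, leave its transcript unchanged and halve another after normalisation, to a similar extent with both drugs. Simple cell loss largely cancels on normalisation. BiP-deficient cells should also be more vulnerable to ER stress, so a death artefact should be stronger in them, whereas the increase disappears. Death is therefore an unlikely explanation, and a viability reading alongside the time course is enough.

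The Il1b result is less firmly tied to BiP. ER stress can alter LPS signalling through other routes, including reduced translation, and these could plausibly account for a twofold change. Since the deficient cells are used only for IRF2BP2, that link remains an inference, though it fits IRF2BP2's role in restraining macrophage inflammation.

The best working explanation is that induced BiP raises IRF2BP2 post-transcriptionally, most likely by stabilising it, and that IRF2BP2 in turn dampens Il1b expression. The next step is a cycloheximide chase, with and without proteasome inhibition, in control and BiP-deficient cells, together with co-immunoprecipitation to test association. Measuring Il1b after the drugs in BiP-deficient and IRF2BP2-depleted cells would test the final link, since suppression should weaken in both. Restoring BiP in deficient cells and overexpressing it without drugs would then establish specificity and sufficiency.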